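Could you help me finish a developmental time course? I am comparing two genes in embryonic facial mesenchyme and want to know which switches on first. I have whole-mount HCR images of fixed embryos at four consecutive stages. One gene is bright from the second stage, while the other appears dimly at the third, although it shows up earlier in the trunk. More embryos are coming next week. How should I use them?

Images like yours arise when a transcript becomes plentiful enough to detect in that particular tissue and preparation. In a fixed, intact face, a dim gene may reach that point well after it turns on, creating a false lag. Trunk signal cannot vouch for the face, and adding probe would not make a blank face trustworthy.

Spend the new embryos on fresh-frozen sections.

1. Collect several per stage, especially the stages that looked blank. Stage them morphologically and freeze the unfixed heads in OCT on dry ice.
2. Cut serial 12–20 µm sections across the entire region.
3. Fix the slides in cold 4% paraformaldehyde for about 15 minutes. Give them five minutes each in 50%, 70%, 100% and 100% ethanol, then rinse in PBS.
4. Prehybridize at 37°C for 10–30 minutes and run HCR with both probe sets at 4–16 nM.
5. Score against adjacent no-probe sections, moving younger until the region is negative.

If both genes emerge together, report their order as unresolved. The evidence for this delay is narrow, so compare your two preparations stage by stage.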